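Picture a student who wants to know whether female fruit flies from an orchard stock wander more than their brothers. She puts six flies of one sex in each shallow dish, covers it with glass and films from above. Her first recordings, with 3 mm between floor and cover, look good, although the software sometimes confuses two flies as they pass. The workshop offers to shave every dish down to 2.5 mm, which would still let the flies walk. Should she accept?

A fly can have room to walk and still be cramped enough to walk differently. At 2 mm, expect female locomotion to shift nearly half again as much as male locomotion, probably because females are bigger. She could mistake that for biology, and 2.5 mm is untested. So she should keep 3 mm, although even that is not proven harmless. Then she should average each video's flies, since confusing one sister with another barely changes their mean, and verify this by correcting a few videos. Finally, she should score centre and edge separately, because overall averages can hide changes.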